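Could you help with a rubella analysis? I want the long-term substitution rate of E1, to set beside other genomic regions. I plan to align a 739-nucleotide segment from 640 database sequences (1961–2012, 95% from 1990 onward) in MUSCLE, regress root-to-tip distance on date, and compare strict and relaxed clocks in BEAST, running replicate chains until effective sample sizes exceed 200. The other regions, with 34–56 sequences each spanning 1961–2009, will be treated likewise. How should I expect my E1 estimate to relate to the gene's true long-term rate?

Let's ask what tip dating was built for. It suits serially sampled, fast-evolving viruses, and it assumes that changes accumulate at the same average pace on short recent branches as on long old ones. That holds best when changes are mostly neutral and sampling covers the period reasonably evenly.

Does our E1 set qualify? We have about 608 sequences from 1990 onward and only about 32 from the previous three decades, so much of the information comes from short, recent branches. E1 is also under strong purifying selection. Those branches carry mildly deleterious mutations that have not yet been purged, and we count them alongside changes that will last. Many rubella differences are synonymous, which limits the effect, but RNA structure and codon preferences constrain some of those too.

Is that enough to matter? Genuine differences between regions may be only tens of percent, and time-dependent bias could plausibly be as large. It won't cancel, because the other regions span similar dates but have less than a tenth as many sequences, and so far fewer shallow branches. A relaxed clock allows rates to vary among branches without modelling a decline with timescale, while effective sample sizes above 200 only support adequate mixing. A good root-to-tip fit won't exclude the bias either.

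We might also worry about saturation pulling the estimate down, but at rubella's modest divergence, roughly 10% between the major clades, a model with among-site rate variation should handle most of that.

So we should expect our E1 estimate to exceed the long-term rate and make E1 look too fast beside the other regions, plausibly by tens of percent as a rough guess. To measure the gap, let's draw repeated E1 subsets of 34–56 sequences, matched to the other regions by date and genotype, and check that each retains temporal signal. Better still, we can extract every region from the same complete genomes. We should use those matched rates for the comparison and describe them as rates over about five decades.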